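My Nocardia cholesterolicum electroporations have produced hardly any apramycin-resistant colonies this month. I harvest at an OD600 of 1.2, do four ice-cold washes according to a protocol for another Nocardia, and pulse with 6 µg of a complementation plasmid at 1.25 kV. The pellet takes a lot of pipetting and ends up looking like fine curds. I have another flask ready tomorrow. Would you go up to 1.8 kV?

Change the wash temperature first. Cold washing can clump this species even if its relatives stay dispersed, and those curds probably shield cells from DNA. Tomorrow, skip icing the flask. Wash three times in room-temperature water and once in room-temperature 10% glycerol, checking each resuspension for clumps. Ice only the finished cells and pulse immediately at 1.25 kV. The evidence covers just one strain, so wash half the culture cold for comparison, matching final density and chilling. Compare clumping and transformants per microgram, and repeat on fresh cultures.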